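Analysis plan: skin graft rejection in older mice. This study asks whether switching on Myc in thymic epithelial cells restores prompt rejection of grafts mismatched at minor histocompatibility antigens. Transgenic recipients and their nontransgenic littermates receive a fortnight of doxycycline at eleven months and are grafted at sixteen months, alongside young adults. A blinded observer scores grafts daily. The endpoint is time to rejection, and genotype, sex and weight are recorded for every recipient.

**Exposure.** The exposure of interest is thymic enlargement before surgery. Roughly two thirds of induced transgenics are expected to retain an involuted thymus despite equivalent reporter expression. A genotype contrast alone could therefore conceal a substantial benefit.

**Enrollment.** The minimum number induced is n/p, where n is the required number of responders and p is their frequency. Twelve responders at p = 1/3 require 36 transgenics on average, to which reserves will be added. Because p is poorly established, pilot data will update it.

**Classification.** Thymic cellularity will be regressed on ultrasound volume in separate, ungrafted young, aged and induced mice. The threshold will correspond to 1.5 times mean aged-control cellularity, with misclassification assessed in further animals. All recipients will be imaged shortly before grafting, and assignments will then be frozen.

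**Comparisons.** Rejection curves will be drawn separately for enlarged transgenics, unenlarged transgenics, littermates and young adults. The primary contrasts test enlarged mice against each other aged group. Unenlarged mice control for transgene expression without regrowth.

**Supporting reports.** Enlargement is not randomized, so baseline health, responder frequency and the pooled genotype result will accompany these contrasts.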